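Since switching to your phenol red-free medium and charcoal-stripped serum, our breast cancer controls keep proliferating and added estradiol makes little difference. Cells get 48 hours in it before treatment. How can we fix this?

My best bet is estrogen carried over in the cells. Forty-eight hours is often too short, particularly for MCF-7, so the controls are still stimulated when you add estradiol.

To check, run vehicle, 1 nM estradiol, 100 nM fulvestrant and both together for six days. If fulvestrant pushes growth well below vehicle, the controls are growing through the estrogen receptor, which suggests the first two causes below without proving them. If it does little, look at the last two.

1. The washout is too short. Rinse twice with PBS and deprive for four to six days in 5% stripped serum, changing the medium every day or two. Avoid weeks of deprivation, which selects for estrogen-independent cells.

2. Estrogen is still getting in. Stripped serum varies by lot and can retain estrogen sulfates that cells convert to active hormone. Compare a second lot or double-stripped serum, and check that you aren't quenching trypsin with ordinary serum. Prepare vehicle before handling estradiol, using separate tubes and reservoirs.

3. Other growth signals are masking the response. Leave out insulin during deprivation and treatment, and reduce the serum to 5% if you use 10%. Seed about 2,000 to 3,000 cells per well in 96-well plates so that treated wells stay below confluence. In ordinary serum, the cells' own secreted factors can also build up and blunt the response. That is less certain in stripped serum, but if the other fixes fail, compare your usual feeding with 1,000 cells per well and complete daily replacement of medium and treatment, vehicle included.

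4. The cells have lost responsiveness. Thaw an early, authenticated, mycoplasma-free vial and confirm ER expression. MCF-7 stocks differ considerably, so another source or T47D is a good fallback.

For the next attempt, I would combine the longer washout with no insulin and include the fulvestrant wells. Use fresh estradiol dilutions from 1 pM to 1 nM, keep ethanol matched at 0.1% or less, and refeed every two to three days. Some control growth is normal, but a twofold or greater increase by day six is a reasonable target. If controls stay high despite the washout and fulvestrant suppresses them, send us the serum lot number and those results.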